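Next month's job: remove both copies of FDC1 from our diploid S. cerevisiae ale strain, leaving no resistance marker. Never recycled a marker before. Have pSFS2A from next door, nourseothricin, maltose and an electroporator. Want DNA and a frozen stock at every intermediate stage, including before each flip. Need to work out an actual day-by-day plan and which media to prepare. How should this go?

Plan two rounds of deletion and flipping over about four weeks. Prepare plain YPD broth, YPD plates with and without nourseothricin (try 10 and 75 µg/mL and use a dose that stops your parent), YP with 2% maltose, 1 M sorbitol and glycerol.

Build two cassettes with 300 to 500 bp arms, nesting the second pair inside the first deletion so it targets only the intact allele. Sequence FDC1 first, since many ale strains already carry inactive copies.

- On day 1, electroporate 1 to 2 µg of linear cassette (1.5 kV, 2 mm cuvette), recover for four hours in YPD/sorbitol and select at 30 °C.
- On day 4, restreak on drug.
- On days 6 to 8, check both junctions and grow two clones as 2 × 2 cm patches on drug plates. Scrape cells for DNA and freeze some in 15% glycerol.
- On days 8 and 9, grow in drug-free maltose, then plate on YPD.
- On day 11, replica plate onto drug.
- On days 12 to 14, grow sensitive colonies, take DNA, verify the scar and freeze.
- On days 15 to 28, repeat with the second cassette.

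Keep and revive pre-flip clones on drug plates because FLP leaks even on glucose, and expect some scar-sized PCR product even then. Use agar because S. cerevisiae carrying this cassette can grow poorly in nourseothricin broth. Your ale strain may differ, so test a small culture before relying on liquid. Finish with a PCR inside the region both deletions remove. A persistent band suggests a third copy, common in ale strains, needing another round.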